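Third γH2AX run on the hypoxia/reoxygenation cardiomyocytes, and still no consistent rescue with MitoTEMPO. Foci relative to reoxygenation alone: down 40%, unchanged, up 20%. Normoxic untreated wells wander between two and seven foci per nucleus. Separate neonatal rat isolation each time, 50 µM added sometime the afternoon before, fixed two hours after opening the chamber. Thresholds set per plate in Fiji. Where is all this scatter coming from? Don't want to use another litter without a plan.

My best bet is the measurement, compounded by differences between isolations. Your baseline varies more than threefold, which could easily hide a modest rescue, and per-plate thresholds may create much of that.

Before using another litter, reanalyse the existing images blind, with one background subtraction and one spot detection rule. If acquisition settings differed, scale that rule to background noise. Exclude pan-nuclear staining and compare well averages. If the baselines converge, analysis was the main problem. If not, suspect varying numbers of fibroblasts and S-phase cells, which carry replication-associated foci. Restain leftover wells for troponin T or α-actinin and score only myocytes. Check too that reoxygenation clearly raised foci in every run.

Next comes timing. Give fresh MitoTEMPO exactly one hour before hypoxia and keep it present through reoxygenation. Log chamber oxygen, and start the two hours with a change into warm, oxygenated medium. Since 50 µM is fairly high, compare 1, 10 and 50 µM, with vehicle and drug-only controls.

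Pilot this in H9c2 cells, then use triplicate wells at a fixed culture age, with EdU and a peroxide positive control. Use the reanalysed variance to decide how many isolations you need. If induction is consistent and MitoTEMPO lowers mitochondrial oxidation without reducing foci, accept that it may not rescue this endpoint.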